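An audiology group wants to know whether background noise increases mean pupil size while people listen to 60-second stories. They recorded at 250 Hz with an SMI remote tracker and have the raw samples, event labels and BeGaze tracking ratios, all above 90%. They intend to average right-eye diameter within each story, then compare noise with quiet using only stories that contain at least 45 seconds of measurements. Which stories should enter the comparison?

The selection follows from how recording time is classified. A story of duration T contains measured time M, time labeled as blinking B, and other loss L, so T = M + B + L.

SMI's tracking ratio R penalizes only L. Thus R is approximately (M + B)/T, and R × T overstates M by B.

Real blinks last a few hundred milliseconds, which would keep B modest. However, SMI's blink detection apparently has no maximum duration, so B can absorb long dropouts. If 20 seconds were labeled as a blink, R could approach 100% while M was at most 40 seconds. That story's mean would omit a third of the listening period.

M must therefore be counted. Before interpolation, count right-eye samples with a positive diameter and no blink label, and divide by 250. Reaching 45 seconds takes 11,250 samples. The left eye cannot stand in, because its losses may differ.

Also exclude stories with a blink over 5,000 ms, an adjustable starting limit. Trim 100 ms on each side of the remaining blinks, recount usable time, and then compare the condition means.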